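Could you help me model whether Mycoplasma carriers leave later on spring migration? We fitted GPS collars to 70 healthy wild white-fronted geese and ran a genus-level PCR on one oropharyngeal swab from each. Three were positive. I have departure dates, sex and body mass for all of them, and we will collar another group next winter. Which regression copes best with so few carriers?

Fix the carrier labels before fitting anything. Healthy wild geese commonly harbour Mycoplasma in the cloaca and seldom test positive in the throat, so many of your 67 negatives are probably carriers. No regression can recover their status. Next winter, gently rotate a sterile synthetic swab against the cloacal wall, 1–2 cm inside the vent, and run the genus PCR with an internal amplification control. Model departure on those results alone. Evidence from live geese is sparse, so check the difference by swabbing both sites in a subset, if allowed.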